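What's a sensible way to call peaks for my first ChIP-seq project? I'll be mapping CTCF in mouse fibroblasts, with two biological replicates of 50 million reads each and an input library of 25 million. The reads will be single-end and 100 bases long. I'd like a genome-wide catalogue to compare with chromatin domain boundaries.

Whenever a sample outweighs its control, it's fair to ask about the software's correction, because rescaling data and sampling less of it can give different results. In MACS2, a very deep library can yield about half the peaks of its own random subsets. The reason is unknown, and the workaround is subset calling with a reproducibility check on relaxed calls.

However, that applies to factors with a handful of sites and a depth gap of around tenfold or more. CTCF has tens of thousands of sites, and your twofold gap is routine. Discarding reads would probably just cost you the weaker peaks.

Use all your reads. Call each replicate against the input in narrow-peak mode with `-g mm -q 0.05`, let MACS2 handle the scaling, and build your catalogue from peaks supported by both replicates.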